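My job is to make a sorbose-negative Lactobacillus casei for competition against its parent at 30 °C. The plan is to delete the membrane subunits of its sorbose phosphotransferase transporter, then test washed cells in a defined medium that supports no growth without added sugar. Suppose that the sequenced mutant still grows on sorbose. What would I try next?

Stray nutrients wouldn't explain it, since the cells are washed and the medium alone supports nothing.

I would, though, have removed one means to an end while scoring only the end, and a second means can conceal that loss. A poorly assembling lamin, for instance, still sits at the nuclear rim because a lipid anchor keeps it there. My anchor might be another sugar importer, which would make sorbose use look unprofitable in competition.

That is only a suspicion here. In E. coli, however, sorbose growth can survive deletion of the transporter genes sorAM, probably through related importers, but stops without the reductase SorE. I'd check my genome for substitutes, then delete the corresponding reductase in frame. A clean block should give no growth on sorbose over 72 hours. I'd also compare broth growth with and without sorbose, to measure any inhibition separately.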